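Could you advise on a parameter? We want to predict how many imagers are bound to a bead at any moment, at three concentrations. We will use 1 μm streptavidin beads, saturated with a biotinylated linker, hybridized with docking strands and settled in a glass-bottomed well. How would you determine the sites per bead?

Happy to help. Your prediction scales with the sites that participate, while the easy estimates describe how many could be present. These diverge whenever part of a coating is incomplete or inaccessible. For you, a capacity or packing figure would overstate bound imager at all three concentrations.

Expect hundreds of sites per bead, about a thousand times below nominal, though the evidence covers just one product and the suggested cause, crowding, is unproven. Measure yours by filming whole beads with HILO and an astigmatic lens, at 500 pM for 30 minutes to begin with. Count each run of consecutive localizations at one spot as an event. Then simulate binding with your imager's rates, and find which site number matches each bead's total. Make your predictions with those numbers and the same on-rate.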